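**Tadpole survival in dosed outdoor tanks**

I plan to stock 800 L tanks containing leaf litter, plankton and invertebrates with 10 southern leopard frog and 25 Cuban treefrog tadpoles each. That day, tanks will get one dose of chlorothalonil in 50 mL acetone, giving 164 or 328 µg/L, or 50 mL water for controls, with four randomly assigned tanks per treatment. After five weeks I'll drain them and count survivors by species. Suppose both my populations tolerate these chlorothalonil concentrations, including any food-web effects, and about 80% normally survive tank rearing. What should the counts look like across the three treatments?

With chlorothalonil tolerated, the remaining difference is the acetone, which the controls don't receive. Could it kill tadpoles? Adding 50 mL to 800 L gives about 0.006% by volume, or 50 mg/L, roughly a hundredfold or more below lethal concentrations. That single dose will also evaporate and biodegrade, so it should not noticeably affect survival.

All three treatments should therefore look alike, with chance typically shifting individual tanks by one or two animals per species. Expect about 8 leopard frogs and 20 Cuban treefrogs per tank, counting any that have metamorphosed, or roughly 32 of 40 and 80 of 100 in each treatment.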